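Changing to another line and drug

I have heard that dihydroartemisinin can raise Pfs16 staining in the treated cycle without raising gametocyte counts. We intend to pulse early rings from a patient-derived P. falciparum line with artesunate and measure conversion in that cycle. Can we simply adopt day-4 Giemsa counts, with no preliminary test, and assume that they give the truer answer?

Both your line and your drug differ from the known case, which is NF54-10.3-Tom given dihydroartemisinin 1–6 hours after invasion. Day-4 counts are a workable default, but are not proven more accurate, and artemisinins can kill immature gametocytes.

After washout, maintain 50 mM N-acetylglucosamine from day 1 and calculate 100 × day-4 gametocytaemia / day-1 parasitaemia, reporting gametocytaemia too. Before relying on staining, compare its treated-to-control ratios, per parasite and per red cell, with replicate day-4 and day-6 counts. Adopt the smears now, and regard any Pfs16-only increase as unconfirmed conversion.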